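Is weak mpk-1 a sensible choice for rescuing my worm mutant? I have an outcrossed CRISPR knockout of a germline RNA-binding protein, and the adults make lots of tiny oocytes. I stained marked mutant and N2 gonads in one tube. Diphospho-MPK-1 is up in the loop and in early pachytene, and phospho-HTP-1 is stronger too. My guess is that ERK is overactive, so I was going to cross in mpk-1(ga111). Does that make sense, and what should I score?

Yes, make the cross. The time to distrust a bright gonad is when the increase sits only in the loop and the oocytes look fine. That happens in rskn-1 mutants, which turn out to enhance weak mpk-1. Your increase includes early pachytene, where precocious activation is thought to produce small oocytes, and a downstream substrate agrees. Overactivity is the natural reading, and suppression is the right prediction.

Here is how I would do it.

1. Check your gene's map position. Since mpk-1 is on chromosome III, a nearby knockout will require picking recombinants.

2. Build the double at 15 or 20 °C, because ga111 is temperature sensitive. Confirm the knockout by PCR and ga111 by sequencing. Keep the knockout balanced if its fertility is poor.

3. Grow N2, both singles and the double in parallel at 20 and 25 °C. Pick L4s and compare adults of matching age within each temperature.

4. Code the slides, then record oocyte number and area by DIC at the same positions in every arm. At 25 °C, ga111 can cause pachytene arrest, so record arrested arms separately. The 20 °C animals may give you the more useful size comparison.

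5. Repeat your one-tube staining with the knockout, the double and N2, setting exposure on N2. See whether the early pachytene signal and phospho-HTP-1 move back toward normal.

6. Confirm that the original defect belongs to your gene with a second allele or a rescuing transgene, as you would for any knockout.

If the double makes fewer, larger oocytes than the knockout, that result and your staining support the conclusion that the protein normally limits MPK-1 signaling during oocyte development. Finding which RNA it acts through would be the next project.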